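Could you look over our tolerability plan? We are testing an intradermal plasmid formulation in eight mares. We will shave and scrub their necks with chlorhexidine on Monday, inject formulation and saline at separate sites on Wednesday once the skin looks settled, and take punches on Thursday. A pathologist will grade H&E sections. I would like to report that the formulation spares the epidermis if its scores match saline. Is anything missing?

A quick reading of matching scores could declare the formulation harmless when both sites are ulcerated. Shaving and scrubbing can leave horse skin with microscopic ulcers and dermatitis days later, however settled it looks, and that can hide treatment injury.

Your most useful change is to drop Monday's preparation. Clip gently, and shave only just before Thursday's biopsies, so inflammation has little time to develop. This remedy is untested and healing time is unknown, so take pilot biopsies first.

Prepare all injection sites identically, including local anaesthetic. Add punches of prepared but uninjected skin and untouched skin. Include mares given only vehicle, since systemic responses may raise counts at saline sites.

Have the epidermis, papillary dermis and reticular dermis scored separately and blind. H&E may miss differences, so also stain for calprotectin. Average positive myeloid cells over five random fields per dermal layer, excluding epidermis and hair sheaths, and compare within each mare.

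Blame the plasmid only for ulceration exceeding the controls. If controls are ulcerated and scores match, report epidermal safety as unresolved.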